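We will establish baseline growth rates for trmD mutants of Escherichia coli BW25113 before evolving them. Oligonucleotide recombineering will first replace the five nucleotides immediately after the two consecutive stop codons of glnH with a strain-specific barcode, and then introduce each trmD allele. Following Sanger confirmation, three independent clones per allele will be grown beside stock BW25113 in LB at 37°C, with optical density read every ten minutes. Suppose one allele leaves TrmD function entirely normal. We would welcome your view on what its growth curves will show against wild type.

Consider what your edited cell experiences on entering fresh LB. It restarts translation, methylates its tRNAs normally and feeds on abundant amino acids and peptides. Any stress from recombineering was many generations ago.

It does carry a barcode that the stock lacks, and a change just beyond glnH could conceivably affect transcript stability or expression of the downstream glnPQ genes. However, the GlnH protein is unchanged, termination is protected by two stop codons, and the replacement preserves spacing. To alter the curve, those five bases would have to disturb glutamine transport substantially, and that transport would have to limit growth. Neither is likely in LB, where the cell has many nitrogen sources and makes its own glutamine. As nutrients run down, it should slow at the same point as its parent.

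The cell might also have picked up an unrelated mutation during editing, but that would usually show as one discordant clone among your three.

I expect the curves to overlap BW25113 within ordinary well-to-well variation, with the same lag from comparable inocula, a doubling time of roughly 20 to 30 minutes depending on aeration, and the same final density. Stock BW25113 is a reasonable reference for this baseline.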